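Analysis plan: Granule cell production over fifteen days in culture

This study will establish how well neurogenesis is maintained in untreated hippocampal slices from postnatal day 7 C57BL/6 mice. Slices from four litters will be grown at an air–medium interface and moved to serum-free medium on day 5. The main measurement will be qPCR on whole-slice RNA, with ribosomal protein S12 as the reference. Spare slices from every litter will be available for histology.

The primary outcome will be DCX mRNA, and the secondary outcome will be Hes5 mRNA. NeuroD1 will not count as evidence of continuing neurogenesis. Despite its stage specificity in vivo, its bulk level can persist through two weeks of culture while about 90% of granule cell production is lost.

Pools of four to six slices will be harvested immediately after cutting and on days 1, 3, 7 and 15. For each pool, ΔCt will equal target Ct minus S12 Ct, and percentage of baseline will equal 100 × 2^−(ΔCt − mean day 0 ΔCt).

We anticipate that both transcripts will approximately halve by day 3 and then settle at 20–30%. These values will be reported as expression only, because production falls further.

Since support for these expectations is limited, spare slices will receive BrdU for 48 hours beginning on day 0 or day 7 and will be fixed 14 days after labeling ends. We will count BrdU/Prox1 double-positive cells per dentate area and discard any marker that remains flat while counts decline. Adding any drug will require fresh validation.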